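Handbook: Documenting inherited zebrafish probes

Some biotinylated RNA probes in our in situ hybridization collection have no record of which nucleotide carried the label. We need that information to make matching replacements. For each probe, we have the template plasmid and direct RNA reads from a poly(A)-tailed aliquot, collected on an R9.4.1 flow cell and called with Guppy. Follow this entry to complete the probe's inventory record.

Biotin on cytidine can add more miscalls at uridine, this platform's weakest base, than at cytidine itself. Probe-wide totals can therefore suggest the wrong nucleotide, even after background subtraction.

1. Make and sequence several independent unlabeled transcripts from the plasmid, because every site needs its own baseline.
2. Take mismatches / (matches + mismatches) at each site and deduct its unlabeled average. This isolates the label's effect.
3. Derive depth and noise limits from the unlabeled replicates to screen out chance differences.
4. Order sites by their increase, and compare base composition in the highest 5%, the lowest 5% and the entire probe. The base overrepresented in the highest group against both others is the likely carrier.
5. Vary the percentage and compare unlabeled replicates with one another. Genuine enrichment withstands the former and is absent from the latter.
6. Inspect indels and dwell in five-base windows centered on that base, since biotinylated C can lengthen dwell by roughly half.

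Record the assignment as provisional. Evidence across templates is sparse, so confirm it with a probe of known labeling.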